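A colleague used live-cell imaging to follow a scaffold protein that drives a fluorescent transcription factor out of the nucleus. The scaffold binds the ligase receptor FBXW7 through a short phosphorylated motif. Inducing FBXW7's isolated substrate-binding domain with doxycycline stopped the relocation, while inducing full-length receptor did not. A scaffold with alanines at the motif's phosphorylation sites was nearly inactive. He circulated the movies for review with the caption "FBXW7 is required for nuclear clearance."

The movies show that clearance needs an intact motif and is blocked by a fragment that binds it. The caption should stop there. The induced domain occupies the site that the alanines ruin, so either could be keeping a different protein away. Following single cells before and after induction does nothing to separate these explanations. Nor does the full-length control, which may spend less time on the site.

The most valuable addition is an FBXW7 knockout with add-back. I would build up to it as follows.

1. Target endogenous FBXW7 with independent siRNAs, covering its isoforms individually and collectively, and measure what remains.
2. Check in the same cells that turnover of an established substrate, such as cyclin E, is blocked.
3. For every treatment, divide the factor's nuclear fraction with scaffold by its nuclear fraction without scaffold. Losing FBXW7 could shift localization by itself. Compare the quotient with one, meaning no clearance, and with the control-siRNA quotient, meaning full clearance.
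4. Record total fluorescence and target gene activity separately, because degradation, relocation and function can respond differently.
5. Disrupt an exon shared by all isoforms, then restore the relevant isoform. Image normal and alanine scaffolds side by side in the parental, knockout and restored lines.

If knockout erases the normal scaffold's lead over the mutant and restoration brings it back, motif-dependent clearance requires FBXW7 in this line. A lead that survives knockout points to another job for the motif.

Should siRNA abolish clearance, confirm with an siRNA-resistant receptor. Should clearance continue, report its persistence and any reduction without claiming independence. A trace of receptor might sustain clearance even when cyclin E turnover fails.

This reasoning is borrowed from one β-TrCP-binding protein, on which laboratories have mixed results. Only the experiment in your line can show how FBXW7 behaves.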